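Can an enzyme look harmless because I've inspected the wrong victim? Today's reading says so. Cas13d enzymes cut chosen RNAs but also hit bystanders, and broken ribosomal RNA is a handy sign of this. Yet one enzyme spares ribosomal RNA while upsetting many genes, possibly through different substrate preferences. Insisting on one symptom hides activity that takes another form.

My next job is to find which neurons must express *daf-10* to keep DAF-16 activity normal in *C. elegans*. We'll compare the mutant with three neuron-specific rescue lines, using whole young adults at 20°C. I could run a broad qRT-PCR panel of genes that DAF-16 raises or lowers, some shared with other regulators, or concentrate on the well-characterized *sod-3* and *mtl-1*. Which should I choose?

The smaller panel insists on one symptom, induction, and would miss DAF-16 acting otherwise. That pair is my ribosomal RNA. In fact, neither rises in *daf-10* young adults, though their longevity largely needs DAF-16, so rescued and unrescued lines would look alike. I can't borrow the substrate explanation, as the reason here is unknown.

I'll take the broad panel, because this mutant's signature is mostly reduced expression of repressed targets. I'll average *dod-24*, *dod-17* and C32H11.4 separately from induced genes, over three biological replicates on identical bacteria. To settle specificity, I'll measure the mutation's effect in *daf-16* and *daf-12* nulls, then judge rescue by transcripts whose fall significantly weakens without *daf-16*.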